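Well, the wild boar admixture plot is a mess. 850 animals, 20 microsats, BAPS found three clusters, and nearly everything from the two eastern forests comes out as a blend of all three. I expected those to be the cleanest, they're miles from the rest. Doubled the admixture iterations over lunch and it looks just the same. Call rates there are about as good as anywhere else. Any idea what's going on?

My best bet is that the eastern boar belong to a population that didn't get its own cluster. BAPS then has to describe them as a blend of the other three, and more admixture iterations can't change that.

Check whether they formed small clusters at the mixture stage that were dropped by the minimum cluster size setting. If so, lower it. Otherwise, rerun the mixture step with upper limits of 10, 15 and 20, several times each, and try group clustering by forest, which has more power for small samples. If that gives a higher logML, the individual search is stuck, so give it a finer start by raising the limit, into the hundreds if needed, until it catches up.

A PCA and private allele counts are the quickest test. A separate cloud with its own alleles supports a missing population, so try admixture with predefined populations. Intermediate animals without private alleles suggest real mixing, so ask about restocking.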